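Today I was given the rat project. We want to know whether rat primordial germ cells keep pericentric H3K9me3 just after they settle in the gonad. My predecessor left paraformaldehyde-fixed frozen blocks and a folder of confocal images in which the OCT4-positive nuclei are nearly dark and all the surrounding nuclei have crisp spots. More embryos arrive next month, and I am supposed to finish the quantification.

Before measuring anything, I need to know whether that darkness depends on preparation. Mouse germ cells at day 11.5 can look like this after routine fixation while still carrying the mark. Their somatic neighbours stain perfectly well, so those crisp spots prove little. My instinct would be to blame overfixation and try retrieval, but in mouse it is more fixation that preserves the signal.

I will wash adjacent cryosections in PBS and post-fix them in 4% paraformaldehyde, one set for 30 minutes at 37 °C and another for ten minutes at room temperature. Both will be rinsed, blocked, stained for H3K9me3 and OCT4, and imaged at identical settings, without heat retrieval.

Next month I will also dissociate fresh gonads and dry the cells slowly on slides covered with 1% paraformaldehyde and 0.15% Triton X-100 at pH 9.2. I will compare the cell types across whole nuclei and at DAPI-dense regions.

The mouse section evidence is thin and may not transfer to rat, so I will compare these preparations before choosing one. I will write "lost" only if extended fixation and spreads both show it.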